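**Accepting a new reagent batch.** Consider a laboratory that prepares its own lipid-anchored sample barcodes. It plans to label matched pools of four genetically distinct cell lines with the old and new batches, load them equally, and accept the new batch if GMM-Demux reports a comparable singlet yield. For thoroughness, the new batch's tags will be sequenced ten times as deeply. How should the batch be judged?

Singlet yield is the joint product of labelling, sequencing and software. Beyond an optimal depth, GMM-Demux increasingly scores single CellPlex-tagged lung tumour cells as doublets. Should homemade tags behave similarly, a good batch could fail. Subsample each library to 1%, 10%, 50% and 100%, running GMM-Demux alongside demux_tags or deMULTIplex2. Doublet calls that climb with one program but plateau with the other indicate overcalling. Check the alternative against cell-line genotypes for missed doublets, and count its unassigned cells. Accept the batch if a caller passing these checks gives comparable yields at matched depth.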